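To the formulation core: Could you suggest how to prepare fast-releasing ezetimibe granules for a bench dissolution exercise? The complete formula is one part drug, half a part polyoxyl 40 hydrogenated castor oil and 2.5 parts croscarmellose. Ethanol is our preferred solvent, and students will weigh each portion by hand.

Reply: With solvent loading, we look at which solids will be present during drying, since a filler caught in the granules can change their release rate. Microcrystalline cellulose added before drying can slow ezetimibe, for example. Labs report mixed results, so anyone using it should compare both orders of addition with a dry blend.

That problem requires a filler, and your formula has none. Its only excipient powder is the swelling carrier on which you want the drug to land. We can therefore process everything together in the ordinary way. We'll dissolve the drug and surfactant in minimal ethanol, knead with all the croscarmellose, dry at 40 °C for a day, and sieve to 0.3–0.85 mm.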